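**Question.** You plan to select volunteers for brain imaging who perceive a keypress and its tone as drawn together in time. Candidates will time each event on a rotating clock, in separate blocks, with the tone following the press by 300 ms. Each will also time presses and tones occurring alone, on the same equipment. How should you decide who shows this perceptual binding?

**Model answer.** Habitually reading the clock early or late is the obvious concern, but the single-event baselines allow that bias to be subtracted.

The harder problem is that one score must represent many trials, which may be of different kinds. An average spreads a large change in a few observations thinly over all of them, and conceals what the parts are doing. Honey bees, for instance, can spend equal total time in blue and ultraviolet light although most enter blue first, probably because ultraviolet holds them longer.

Here the unusual trials are those on which a candidate reports the wrong event, as can happen even in separate blocks. Doing so on 5% of trials moves each mean about 15 ms toward the other. You could end up scanning someone for occasional confusion.

Baseline-corrected means cannot distinguish this from binding, so select on trial-level fits. Keep all reports, and fix each candidate's press and tone distributions from their baseline means and variances. Compare a null model using those alone, a mixture in which some reports come from the wrong distribution, and causal-inference models, in which estimates converge when the events seem linked. Choose candidates for whom causal inference beats both alternatives by at least about 2.5 AIC units.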